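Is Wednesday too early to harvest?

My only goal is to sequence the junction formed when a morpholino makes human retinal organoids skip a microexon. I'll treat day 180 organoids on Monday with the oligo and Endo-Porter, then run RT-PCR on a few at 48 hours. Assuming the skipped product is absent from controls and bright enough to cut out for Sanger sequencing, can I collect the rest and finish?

Yes, collect them on Wednesday. Timing becomes a problem when early skipping is too weak for your purpose or you need an outer segment phenotype. In those cases, a readout within days can undersell an oligo whose effect grows over four weeks in mature retinal organoids. You need only a junction sequence, and you would already have enough product to read it. More doses or more time would add nothing to that answer. Cut out the band, purify it and send it for sequencing.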